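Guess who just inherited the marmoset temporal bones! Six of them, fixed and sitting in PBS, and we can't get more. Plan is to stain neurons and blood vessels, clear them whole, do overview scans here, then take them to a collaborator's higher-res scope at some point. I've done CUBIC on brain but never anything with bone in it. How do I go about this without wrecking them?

I'd decalcify in EDTA, stain with an iDISCO-style protocol and clear in ethyl cinnamate. Rehearse on rodent cochleae, then take one marmoset bone all the way through before committing the others.

- Store them at 4 °C in PBS with 0.02% azide. Get a micro-CT first if you want the mineralised anatomy.
- Trim excess bone and carefully open the round and oval windows for access. Avoid rocking or shaking throughout, which can rupture the organ of Corti.
- Soak in plenty of 10% EDTA, pH 7.4, at room temperature, changing it every two days. Expect three to six weeks, and confirm by X-ray. Avoid acid decalcifiers, which damage epitopes.
- Test antibodies on methanol-treated offcuts or spare marmoset tissue. Try TuJ1 or neurofilament for neurons and collagen IV or CD31 for vessels, with 568 and 647 secondaries.
- Bleach overnight in 5% peroxide in methanol, delipidate with dichloromethane, rehydrate and block. Allow one to two weeks per antibody step at 37 °C, with several days of washes.
- Dehydrate gradually and completely in ethanol, then clear. Keep them dark at room temperature, since ethyl cinnamate freezes in the fridge.

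Don't store them in iDISCO's usual dibenzyl ether, where mouse stria vascularis can develop false 647 signal after a week or two. Marmoset may differ, and ethyl cinnamate storage beyond several weeks is uncertain, so rescan your pilot periodically and clear the rest near the visit.

Ask your collaborator now whether their objective and chamber tolerate ethyl cinnamate (index 1.56) and offer enough working distance. If they're aqueous only, use CUBIC after EDTA, and image promptly because labelling keeps less well. Transport them in full vials, protected from cold.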